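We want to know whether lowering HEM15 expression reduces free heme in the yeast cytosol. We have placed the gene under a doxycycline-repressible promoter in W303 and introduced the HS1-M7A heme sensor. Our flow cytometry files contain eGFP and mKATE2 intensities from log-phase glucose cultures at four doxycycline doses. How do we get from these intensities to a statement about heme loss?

Start with how the signal arises. Bound heme quenches eGFP while mKATE2 serves as a reference, so their ratio R mixes empty and full sensor according to the occupancy f:

R = (1 − f)R_empty + fR_full.

Rearranging gives f = (R − R_empty)/(R_full − R_empty). Measure these limits in your strain, using heme-depleted cells and permeabilized, hemin-saturated cells, respectively.

Since f cannot fall below zero, the largest possible depletion signal is the starting occupancy multiplied by the calibrated span. Everything therefore depends on the baseline.

M7A's familiar 20-50% baseline belongs to S288C derivatives, whose HAP1 is defective. W303 has functional Hap1 and much less free heme, although it is not heme-deficient. M7A usually starts at a few percent there, so even complete depletion can disappear into noise. The tighter-binding HS1 starts near 70%, leaving ample room to fall.

Repeat the dose series with HS1. That choice is inferred from baselines measured in few cultures, so first read both sensors in untreated cells and confirm that HS1's downward range clearly exceeds replicate scatter.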